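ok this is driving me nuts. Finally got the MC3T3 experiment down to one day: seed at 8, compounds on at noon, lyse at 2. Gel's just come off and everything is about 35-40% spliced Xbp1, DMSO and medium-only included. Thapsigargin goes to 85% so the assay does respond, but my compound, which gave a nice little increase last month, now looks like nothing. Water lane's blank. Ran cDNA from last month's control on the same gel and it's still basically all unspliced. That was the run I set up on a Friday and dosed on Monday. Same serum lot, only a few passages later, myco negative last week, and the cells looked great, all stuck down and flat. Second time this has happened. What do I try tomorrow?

My best bet is the same-day seeding. Replating alone activates IRE1 in MC3T3 cells as they spread, even when they look healthy and flat. Splicing peaks around six hours after plating, just when you lyse, and is back to baseline by 24 hours. Last month they had three days. A 35 to 40% baseline could easily hide a small increase, and you can't safely subtract it because the responses may not add. The old cDNA and blank water lane argue against the PCR or gel, and medium-only clears the DMSO.

Seed today if you can, so that tomorrow you can compare rested cells with a plate seeded at 8, aiming for similar density at dosing. Give both DMSO, your compound and thapsigargin at noon, or later if the rested plate needs it to reach 24 hours, in duplicate, and lyse two hours on. Also lyse an untouched well from each at dosing and at harvest. If untouched wells are low on the rested plate and high on the fresh one, you have your answer. If it's too late to seed, use an undisturbed subconfluent flask as the rested baseline, lysing it directly without trypsin.

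The next suspect is the dosing itself, particularly if you change the medium or the plate cools on the bench. That would show on the rested plate as low splicing before dosing and high splicing in controls at harvest. Add compounds as a small volume of warm 10x stock, made in medium taken from the wells, and get the plate straight back in.

If even rested, untouched cells are high, look at the medium and the source culture. An overgrown flask, or a bottle that is old or missing glutamine, can stress cells despite the same serum lot. Use fresh medium and a subconfluent flask, and thaw an earlier vial if that fails.

For routine runs, seed at least 24 hours before dosing, which still leaves dosing and lysis in one day. Swapping trypsin for EDTA won't spare you the wait, since the response follows spreading. If 24 hours only partly lowers the baseline, allow 48 hours or go back to Friday seeding and Monday dosing. Don't judge the compound until controls are below about 10% spliced. If it still does nothing then, try a fresh aliquot.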